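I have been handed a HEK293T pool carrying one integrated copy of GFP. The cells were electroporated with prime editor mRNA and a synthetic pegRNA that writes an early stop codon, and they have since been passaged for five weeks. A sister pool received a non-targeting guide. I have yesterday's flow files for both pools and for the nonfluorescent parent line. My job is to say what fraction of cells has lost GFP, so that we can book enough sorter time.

I should count the dark cells directly and compare them with the sister pool. I will gate on live single cells, set the negative gate with the parent line, and apply it to both samples.

Is there any reason to distrust that count? There would be two or three days after delivery. A nickase aimed at a reporter can lower its protein without writing an edit, even while the mRNA stays level, and a non-targeting guide misses that effect. At that stage I would want the same pegRNA paired with a nickase lacking reverse transcriptase, plus sequencing for the efficiency.

These cells, though, received RNA five weeks ago. The editor and guide have long since decayed and been diluted away, so nothing is being brought to the gene. An extra nickase group would have no ongoing suppression to measure.

I will report both GFP-negative percentages, with the sister pool showing spontaneous loss, and book the sorter using the dark fraction in the treated pool. Any clones we keep will get their routine genotyping.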